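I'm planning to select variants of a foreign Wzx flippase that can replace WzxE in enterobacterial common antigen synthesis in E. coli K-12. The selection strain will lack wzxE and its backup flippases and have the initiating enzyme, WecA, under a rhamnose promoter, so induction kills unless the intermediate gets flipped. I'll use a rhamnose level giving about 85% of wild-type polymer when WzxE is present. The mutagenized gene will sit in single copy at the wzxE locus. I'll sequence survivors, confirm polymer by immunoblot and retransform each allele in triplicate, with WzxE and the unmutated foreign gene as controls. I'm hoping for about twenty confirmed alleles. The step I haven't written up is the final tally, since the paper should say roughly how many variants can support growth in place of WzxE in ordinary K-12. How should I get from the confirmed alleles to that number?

What kills your selection strain is the buildup of unflipped intermediate, which ties up undecaprenyl phosphate needed for the cell wall. Survival therefore depends on whether flipping keeps pace with synthesis, and you have set synthesis with rhamnose. A variant that just keeps up at your setting could fall steadily behind when WecA is expressed normally.

It is tempting to treat 85% as close enough, but that figure describes finished polymer in cells with a good flippase. If a later step limits polymer production, entry into the pathway could be reduced by much more than 15%. Even a small gap may matter, because mutations that barely clear a selection threshold are usually easier to obtain than ones that restore full function.

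Your confirmation deals well with other sources of error. Retransformation removes survivors that owe their growth to a broken wecA or another chromosomal suppressor, the immunoblot shows that polymer is being made, and single copy excludes rescue by high gene dosage. However, all of these checks use the same rhamnose-controlled supply, so a marginal allele could pass every replicate. I think there is a substantial risk that only some of your twenty, possibly very few, will work at native supply. I cannot predict the fraction, and neither multiplying by 0.85 nor ranking the blots will give it to you.

I would get the number by testing every distinct allele with wecA under its native promoter. Put each at the wzxE locus in a strain kept alive by a removable wzxE plasmid, then measure colony formation after plasmid loss, alongside your two existing controls. Keep the backup flippases deleted, since they could otherwise supply the growth you credit to the variant. Count an allele only if plasmid-free colonies arise at roughly the frequency seen with chromosomal WzxE, because rare survivors are probably suppressors.

Then report how many alleles passed the selection and how many of those supported growth at native WecA expression in K-12 lacking the backups. The second figure is your tally, stated as a count among the variants you recovered.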